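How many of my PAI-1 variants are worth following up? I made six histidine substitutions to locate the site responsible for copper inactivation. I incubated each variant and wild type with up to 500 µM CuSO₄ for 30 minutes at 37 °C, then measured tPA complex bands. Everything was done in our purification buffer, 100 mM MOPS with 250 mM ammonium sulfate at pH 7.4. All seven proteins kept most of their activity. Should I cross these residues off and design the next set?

Keep all six for now. Your wild type hardly responded, so a resistant variant had no way to stand out. The likely reason is the ammonium sulfate. At 250 mM it preserves active PAI-1, but it also raises the copper needed for half inactivation beyond 1000 µM. At 100 mM, expect roughly 150 µM. Changing the salt during exposure matters more than anything else below.

1. Continue holding the proteins cold in your purification buffer, each at 10 µM.
2. Immediately before exposure, combine 20 µL of protein with 30 µL of 17 mM MOPS containing copper at 5/3 of the intended final concentration. This gives 4 µM PAI-1, about 50 mM MOPS and 100 mM ammonium sulfate. A slight dilution may not be enough.
3. Correct the solutions beforehand to pH 7.4 at 37 °C, as copper can pull the pH down by 0.2 units.
4. Start with wild type in both buffers. Test zero and 5–1000 µM copper for 30 minutes at 37 °C. The midpoints above are thinly supported estimates, and you need to see that dilution restores sensitivity.
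5. Add equimolar tPA, run non-reducing SDS-PAGE and quantify the complex after subtracting background.
6. Divide by the identically incubated copper-free control, which will itself lose about a quarter of its activity. Plot against log copper. If the curve stays flat, recheck the final salt first.
7. Choose a dose that clearly inactivates wild type, and confirm it after your full cold hold at your working protein concentration.
8. Measure time courses for every protein at 100 mM salt, with and without that dose. Convert half-lives to rates using k = ln 2 / half-life.

That last step matters because substitutions can change baseline stability. The normalised fraction remaining is approximately exp[−(k − k₀)t], where k is the rate with copper and k₀ is the rate without it. Follow up variants whose response to copper differs from wild type once their own k₀ is taken into account.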